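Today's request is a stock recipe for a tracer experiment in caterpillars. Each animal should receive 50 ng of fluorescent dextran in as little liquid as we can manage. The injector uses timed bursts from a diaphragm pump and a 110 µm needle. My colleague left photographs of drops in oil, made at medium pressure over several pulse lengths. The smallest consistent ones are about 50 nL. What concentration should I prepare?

Dividing gives 1 mg/mL, but that assumes 50 nL is the instrument's floor. It is only the floor at medium pressure. A gently driven pump probably takes longer to overcome the meniscus, so it fires dependably only with long pulses that deliver more. Full pressure could halve the volume, and I should settle that before dissolving anything.

I'll run the bare needle into oil at the highest pressure for 10 ms, then work downward in 1–2 ms decrements, photographing several drops each time. Each diameter d gives a volume of πd³/6. Once shots go missing or sizes spread sharply, I'll step back to the previous duration.

The concentration in mg/mL is then 50 divided by the mean volume in nL. If I get 25 nL, I need 2 mg/mL, and should allow around 15% variation between doses.

The halving is not established across devices, so my own measurement decides the recipe. I'll recalibrate with the finished tracer solution. Tissue pushes back, so delivery into caterpillars also needs its own sweep of pressure and duration.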